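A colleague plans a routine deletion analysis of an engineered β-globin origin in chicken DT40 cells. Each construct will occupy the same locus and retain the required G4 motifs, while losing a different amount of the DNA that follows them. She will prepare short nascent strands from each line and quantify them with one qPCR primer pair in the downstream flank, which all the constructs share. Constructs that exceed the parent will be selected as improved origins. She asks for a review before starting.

The most important step is to place the amplicon equally far from the last required G4 in every construct, even though this means using different primers. Her deletions draw the common amplicon toward the motifs. In this system, one and the same shortened origin gives around twice the signal about 150 bp downstream of that motif as it gives a little less than 200 bp further along. Her selection would favor constructs that are simply measured closer in.

She should begin with the edited sequences and count from the last required motif to the amplicon, 3′ along the G-rich strand, keeping the landmarks constant. The new distance equals the parental distance minus the DNA deleted from that interval. Bases lost elsewhere do not enter the calculation.

For each construct whose spacing changes appreciably, she should move the amplicon outward by about the intervening length removed. For this origin, 325 bp in the parent against 337 bp in the shortened version is a workable match.

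She should then calibrate every pair on genomic DNA from the corresponding line, since unequal efficiencies can look like a position effect, and compare the nascent strand values from the matched amplicons. To see how much the choice matters for a given deletion, she can run the common and relocated pairs on one preparation and look for a gap beyond replicate scatter.

Is this certain to give a fair ranking? She can rely on matching to remove most of the spacing-related excess for the shortened β-globin origin. It does rest on initiation staying put relative to the motifs. Moving a G4 to the opposite strand can shift initiation, and a rearranged origin can be active yet give a low, flat signal, so a single amplicon could misrank constructs of that kind. Her series consists of simple deletions, and she should proceed with matched amplicons and select on those values.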